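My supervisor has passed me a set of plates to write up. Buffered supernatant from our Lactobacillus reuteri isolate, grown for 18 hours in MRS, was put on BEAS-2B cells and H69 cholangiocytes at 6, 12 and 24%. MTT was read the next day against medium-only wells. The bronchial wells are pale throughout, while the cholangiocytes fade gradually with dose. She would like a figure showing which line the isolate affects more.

A quick write-up would say that the isolate preferentially harms bronchial cells, and would credit the bacteria with something MRS can do unaided. Around 3% broth can cost BEAS-2B half its signal in 24 hours, while H69 takes about tenfold more. Even our lowest dose is beyond that BEAS-2B value, and buffering is no protection. Nor can I fix this by adding matched controls, because ratios to badly injured wells are unstable.

I will repeat the experiment with seven doubling dilutions spanning 0.0625% to 4% on both lines, extending H69 towards 40%. Each supernatant dose gets an uninoculated, pH-matched partner. That also checks my rough tolerance figures, which may not hold under our culture conditions.

Viability will be 100 × (treated − blank)/(untreated − blank). I will mark where broth viability slips under 90% in each line, expecting that this could happen below 1% for BEAS-2B. The figure will show all four curves, but compare supernatant-to-broth ratios only at doses both lines tolerate. If each pair overlaps, I will write that no additional bacterial toxicity was detected.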